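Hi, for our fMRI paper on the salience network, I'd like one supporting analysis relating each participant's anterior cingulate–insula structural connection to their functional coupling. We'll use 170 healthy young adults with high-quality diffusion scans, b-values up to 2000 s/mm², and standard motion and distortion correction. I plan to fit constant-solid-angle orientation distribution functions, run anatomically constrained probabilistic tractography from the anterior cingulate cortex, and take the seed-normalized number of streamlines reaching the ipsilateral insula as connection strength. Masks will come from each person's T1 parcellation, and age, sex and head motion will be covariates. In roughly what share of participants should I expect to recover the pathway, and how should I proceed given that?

I first need to consider the route these streamlines must take. The anterior cingulate is medial, and the insula lies far laterally, behind the thin external and extreme capsules. Tracer anatomy in monkeys supports a connection, but a streamline has to escape the cingulum, cross callosal and corona radiata fibers, and then turn into insular cortex. At each stage, a larger bundle offers an easier continuation.

The scans are good, motion and distortion are handled, and individual masks limit registration error, so data quality is not my main concern. A sample of 170 is also adequate for a moderate correlation if the measure is meaningful. However, constant-solid-angle functions at b-values up to 2000 have limited ability to resolve a weak fiber population among dominant ones. Anatomical constraints reject implausible endpoints without supplying missing orientations, and seed normalization cannot rescue a count of zero.

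I therefore expect many participants to have no streamlines or only a handful. My guess is that a credible pathway would appear in a minority, perhaps 10 to 30%, although that rests on the geometry and could shift considerably with mask size, seeding and the detection threshold. Heavy seeding might produce at least one hit in nearly everyone without making the counts reliable. Since these healthy adults presumably all have the connection, zeros would mostly represent tracking failure. Keeping them would correlate functional coupling with trackability, while dropping them would leave a selected sample of perhaps 17 to 50. The covariates fix neither problem.

The risk of an uninterpretable measure is high enough that I would not commit to this analysis yet. I would first pilot about 20 participants, blind to functional coupling, using constrained spherical deconvolution to improve the crossings and requiring an anatomically plausible bundle with stable counts across repeated runs. I would extend that pipeline to all 170 only if nearly everyone passes, and otherwise leave this supporting analysis out.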